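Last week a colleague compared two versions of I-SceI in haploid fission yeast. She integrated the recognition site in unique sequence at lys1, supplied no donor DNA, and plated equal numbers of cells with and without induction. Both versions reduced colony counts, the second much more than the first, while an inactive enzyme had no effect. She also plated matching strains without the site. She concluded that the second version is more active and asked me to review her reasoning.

Her reading is sound. Survival misleads when a break lies near a dispensable chromosome end, because cells can shed the tip, degrade inward to a repeat, and recombine to gain a new end. Nearly all may then live despite efficient cutting. Her site is at lys1, an internal locus with essential genes on both sides, so that escape is closed. She should divide induced by uninduced colony counts for each version, then divide by the same ratio from its no-site control. The version with lower normalized survival is the more active one.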